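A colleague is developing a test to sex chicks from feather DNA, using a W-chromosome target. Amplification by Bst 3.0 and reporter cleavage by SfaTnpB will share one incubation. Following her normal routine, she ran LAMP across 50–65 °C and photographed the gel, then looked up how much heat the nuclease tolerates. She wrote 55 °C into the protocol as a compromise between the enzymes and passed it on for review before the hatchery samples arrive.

Scan the complete reaction downward from 55 °C, and let reporter signal decide. Set up 42, 44, 46, 48, 50, 52 and 54 °C, each with about 1,000 target copies and its own no-template control, and subtract control fluorescence from sample fluorescence. The two coolest points are exploratory and are there to bracket the optimum.

The proposed compromise gives too much weight to amplification. An activated nuclease turns over many reporters, so a tube can glow while its gel lane looks empty. A hotter tube can be full of product and stay dark. Whether heat or surplus amplicon causes that failure is unsettled, but the nuclease's tolerance in isolation is only a ceiling.

Next, look for inhibition within the mix. Supply a fixed quantity of heat-inactivated amplicon to four cleavage reactions, adding primers to one, polymerase to another, both to a third and neither to the last. If the additions weaken the signal, reduce them. A sensible first recipe uses a third of the original primers and about 30% less polymerase and other LAMP reagents, with 250 nM nuclease, 750 nM guide and 250 nM reporter.

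Take the revised mix through the cooler temperatures again, with replicate dilutions reaching a few copies per microlitre. Adopt whichever setting dependably finds the smallest input within a set time while controls remain negative. Stronger signal settles a tie, and a winner at either boundary calls for a wider scan. About 48 °C for 40 minutes is likely, although experience covers few primer sets and her own series should decide.

Finally, run feather extracts from known females and males alongside qPCR. The males matter especially, because they carry related Z-chromosome sequences and lower temperatures may encourage mispriming. The protocol can be approved once the calls agree.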